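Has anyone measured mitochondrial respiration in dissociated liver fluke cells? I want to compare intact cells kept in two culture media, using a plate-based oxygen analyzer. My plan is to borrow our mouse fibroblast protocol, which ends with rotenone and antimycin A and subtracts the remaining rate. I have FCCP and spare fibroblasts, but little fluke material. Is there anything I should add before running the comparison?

Keep the protocol, but spend a few wells proving the block. In intact larval cells of one tapeworm strain, those inhibitors can leave oxygen consumption unchanged despite active mitochondria, so subtraction erases real respiration. That finding is sparsely documented and unexplained. For flukes it is only a risk.

After stimulating with FCCP, give fluke cells vehicle or inhibitors at one and ten times your standard dose. Record for an hour, including cell-free wells and fibroblasts dosed from the same tubes.

A clear drop to a plateau that an uncoupler cannot raise lets you subtract, at the dose and time that achieved it. No response in either species calls for new stocks and an injection check.

If the fibroblasts alone respond, you cannot get absolute mitochondrial rates this way. You can still compare the FCCP response, (after − before) / before, against vehicle, as long as the starting rate is well above cell-free background. In that event, confirm depolarization with the dye TMRE and present your comparison as uncoupler responsiveness in the two media.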